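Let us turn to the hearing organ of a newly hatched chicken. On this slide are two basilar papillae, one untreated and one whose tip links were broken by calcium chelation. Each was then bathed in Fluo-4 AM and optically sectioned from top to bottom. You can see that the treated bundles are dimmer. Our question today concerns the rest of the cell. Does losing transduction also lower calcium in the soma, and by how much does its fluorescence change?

Your eye goes to the glowing cap beneath the bundle, but leave that cap out of your measurement. It is crowded with mitochondria and endocytic vesicles that seem to hold on to dye, even after brief loading at room temperature. We infer this because the signal is speckled and stays bright when transduction stops. Outline the entire cell, and that constant light dilutes the change. If it supplies half your control signal, a fifty percent fall looks like twenty-five.

So turn the stack sideways, confirm that the somata are unsaturated, and plot brightness from bundle to base in several cells per group. Start your box halfway down the body and end it just inside the bottom. If speckles go deeper, start deeper in every group. Skip extruding cells and those with splayed bundles. Then divide mean intensity by the control average, and expect about half.

Why should the base respond at all? Most likely, closing transduction channels hyperpolarizes the cell and shuts its voltage-gated calcium channels. Remember that you have measured relative fluorescence, which is not a calibrated concentration.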